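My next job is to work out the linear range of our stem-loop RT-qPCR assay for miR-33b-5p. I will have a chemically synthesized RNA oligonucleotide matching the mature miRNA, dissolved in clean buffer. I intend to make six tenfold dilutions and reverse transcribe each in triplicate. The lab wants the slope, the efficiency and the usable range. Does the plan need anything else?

This assay also detects plasmid encoding the miR-33b precursor, largely unnoticed by no-RT controls, so I would use DNase on total RNA from cells transfected with such a plasmid. My template, though, is chemically made RNA in clean buffer. There is no precursor-encoding DNA in these tubes for a digestion to remove.

I will include the usual no-template wells, plot Ct against log10 input, and calculate efficiency as 10^(−1/slope) − 1. I will run the dilutions without DNase and report the range over which the plot stays straight.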